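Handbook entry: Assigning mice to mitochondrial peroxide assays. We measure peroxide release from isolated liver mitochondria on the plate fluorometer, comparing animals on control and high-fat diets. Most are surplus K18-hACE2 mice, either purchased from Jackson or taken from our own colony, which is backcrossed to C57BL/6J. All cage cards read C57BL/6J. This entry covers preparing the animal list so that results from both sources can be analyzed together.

1. Take an ear punch from every mouse, including purchases. K18-hACE2 has SJL/J ancestry and may carry intact Nnt in place of the C57BL/6J deletion. Backcrossed colonies can remain mixed, so spot checks are insufficient. Only offspring of two verified homozygotes are exempt.
2. Run a PCR that identifies both Nnt alleles, and repeat unclear reactions. NNT supplies NADPH for mitochondrial peroxide removal, so unrecognized carriers could shift this readout.
3. Enter intact, heterozygous or deleted in a column of its own. Source and breeding history cannot stand in for it. An intact allele excludes pure C57BL/6J, although a deletion does not prove purity.
4. Balance genotypes across diets, then tabulate them against diet and source. This reveals any overlap while it can still be corrected.
5. Fit genotype as a covariate if it varies independently. If it coincides with source or diet, report confounding, because the model cannot separate them.
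6. Describe differences between genotypes as associations. Other background genes may accompany Nnt, and the size of any effect in this line is uncertain.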